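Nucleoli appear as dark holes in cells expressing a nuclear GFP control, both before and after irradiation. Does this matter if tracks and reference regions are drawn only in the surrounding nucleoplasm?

No, that doesn't matter. Nuclear GFP is normally partly excluded from the densely packed nucleoli, and seeing the holes before irradiation tells you the laser didn't cause them. Measuring both track and reference in the surrounding nucleoplasm is the right approach.

Leave a margin of a few pixels around each nucleolus, and play through the movie to check that none drifts into a region, since that would lower the track signal or inflate the ratio by dimming the reference. If the nucleus moves, register the frames before measuring. Use the same exclusion rule for the control and your test proteins, and carry on.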